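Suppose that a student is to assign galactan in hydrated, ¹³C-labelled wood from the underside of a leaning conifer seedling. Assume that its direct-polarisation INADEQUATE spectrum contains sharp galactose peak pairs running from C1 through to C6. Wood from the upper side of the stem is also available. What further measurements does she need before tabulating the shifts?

She needs none. Extra work is called for when INADEQUATE shows only fragments of the galactan pattern, as it does in severe compression wood of young radiata pine. There, the missing shifts are found by subtracting opposite-wood slices from cross-polarisation spin diffusion spectra.

Her spectrum already connects all six carbons sharply, leaving nothing for subtraction to recover. She should begin at C1 near 105 ppm, find its bonded partner at the same double-quantum frequency, continue pair by pair to C6, and tabulate the shifts directly.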